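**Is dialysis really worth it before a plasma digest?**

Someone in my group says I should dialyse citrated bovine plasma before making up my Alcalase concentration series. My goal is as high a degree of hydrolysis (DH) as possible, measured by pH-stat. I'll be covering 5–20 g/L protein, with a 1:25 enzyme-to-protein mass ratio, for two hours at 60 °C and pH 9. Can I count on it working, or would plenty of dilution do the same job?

**Best answer**

Yes, you can count on it with that setup. Dialysed plasma finishes a little short of 20% DH anywhere in your concentration range.

Adding water won't get you there. Leave the plasma untreated and you give up around half of that at the top of your range, and still around a third at the bottom. Because 5 and 10 g/L come out much the same, it is easy to believe there is nothing left to gain. Dilution alone would be fine if you only wanted about 10% DH at those two loadings, but you want more.

The reason for the improvement hasn't been pinned down, so stick with real dialysis instead of assuming that a quick desalting cartridge will match it. Use a cellulose bag with a 14 kDa cutoff in distilled water, and go on changing the bath until conductivity is lower than 1 µS/cm. Then run a fresh protein assay on the bag's contents. Make up your series from that reading, adding 40 mg of enzyme for each gram of protein.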